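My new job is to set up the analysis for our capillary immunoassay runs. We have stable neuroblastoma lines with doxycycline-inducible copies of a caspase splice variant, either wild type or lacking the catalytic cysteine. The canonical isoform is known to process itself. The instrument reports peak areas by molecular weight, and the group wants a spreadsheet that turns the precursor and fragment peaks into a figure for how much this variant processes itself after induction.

I cannot simply label the wild type's fragment area as self-processing. A capillary sorts products by size, just as a gel does, whichever enzyme made them. These cells have their own caspases and other proteases, and the variant may cleave itself at quite a different rate from the canonical form. The mutant could therefore show the same peaks, and my spreadsheet must allow that without flagging a failed control.

For each capillary, I will calculate cleaved fraction = fragment area / (fragment area + precursor area), then compare the lines at matched induction times. Peaks that vanish in the mutant depend on the construct's activity. An unchanged fraction points to cellular proteases, and a partial drop suggests that both contribute. I cannot know beforehand which applies.

I will ask for an induced empty-vector line, separate collections of attached and floating cells, and a duplicate lysed directly in denaturing buffer to catch cutting during preparation. I also want an independent substrate assay, because matching traces could come from one active enzyme and one dead one.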